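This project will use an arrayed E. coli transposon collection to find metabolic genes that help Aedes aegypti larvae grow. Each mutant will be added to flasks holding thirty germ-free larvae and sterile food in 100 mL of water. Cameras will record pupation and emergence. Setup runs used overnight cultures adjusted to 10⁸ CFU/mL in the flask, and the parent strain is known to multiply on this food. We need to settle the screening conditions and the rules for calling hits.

The most consequential choice is the starting density, which we will lower to about 10³ CFU/mL for every mutant. At 10⁸, even a defect that would cost a third to a half of the adults can be invisible. The probable reason is that larvae digest the inoculum and obtain nutrients made in rich medium. Better imaging cannot recover a difference that the inoculum has erased, and retesting only high-dose hits would miss it too.

1. We will first rear larvae with the parent at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL, alongside axenic flasks and a known defective mutant if available. The lowest dose giving reliable development will be used. Evidence for masking is narrow and comes from individual wells, so flasks need this check.
2. Cultures will be washed and serially diluted in sterile water. The volume added equals target density times final volume divided by stock density. A 10⁹ CFU/mL suspension diluted 10,000-fold requires 1 mL in a final 100 mL. Plating will verify delivery.
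3. All mutants will receive identical food rations, with replicate flasks in independent experiments.
4. Companion flasks will provide CFU counts from water over time and from washed larvae, including fourth instars. These will reveal poor growth or colonization directly.
5. We will score adults, stalled larvae, pupal deaths and development time. Adulthood will enter a binomial mixed model with strain fixed and with experiment and flask random.
6. Impaired development with normal counts will define a candidate metabolic hit. Impairment with low counts will be retested at intermediate doses. Mutants unable to multiply in the water will be listed as unsuitable for this screen.
7. Hits will be complemented and also run at 10⁸ CFU/mL. Rescue there would be consistent with compensation by bacterial biomass, although it would not prove that mechanism.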